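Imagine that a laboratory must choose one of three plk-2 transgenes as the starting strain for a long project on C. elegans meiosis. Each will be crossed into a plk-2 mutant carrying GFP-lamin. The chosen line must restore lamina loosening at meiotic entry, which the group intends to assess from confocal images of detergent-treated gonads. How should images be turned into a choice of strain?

A lamin image records background plus fluorescence from tagged protein at the nuclear rim and in the interior. After detergent, it records only the protein that resisted removal. Without detergent, it records how the protein was distributed to begin with.

In wild-type worms, both pictures change at meiotic entry: lamin becomes extractable, and the rim dims relative to the interior. These changes can come apart. In one plk-2 mutant, if not more, most lamin extracts although the relative dimming is much weaker. An incompletely rescuing transgene could therefore pass the detergent test, so the choice needs a measurement from unextracted gonads.

Take a single confocal plane through a nucleus, with rim intensity R, interior intensity I and background B. Background adds to both signals, so subtract it. Illumination and detector gain scale both, so divide:

r = (R − B) / (I − B)

Rim loss alone reduces r, so a decrease need not mean inward movement.

The quantity of interest is the change at meiotic entry, and each gonad supplies its own baseline:

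Q = mean r in the transition zone / mean r in the mitotic zone

Q equals 1 when nothing changes and is below 1 when the ratio falls. Nuclei within a gonad are not independent, so each Q is one replicate. Score about five gonads blind for every line and for identically tagged wild type. Confirm that wild-type Q is below 1, estimate each line's difference from it, and add gonads if the confidence intervals are wide.

Extraction then helps grade any failure. Give other gonads 0.5% Triton X-100 in PBS for 5 min, fix in 2% formaldehyde for 10 min, and image within 24 h. Calculate 100 × early meiotic rim signal / mitotic rim signal, excluding later nuclei because resistance returns by mid-pachytene.

Reject lines whose Q exceeds wild type's, even if they extract normally, and build the project on one that matches in both assays.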